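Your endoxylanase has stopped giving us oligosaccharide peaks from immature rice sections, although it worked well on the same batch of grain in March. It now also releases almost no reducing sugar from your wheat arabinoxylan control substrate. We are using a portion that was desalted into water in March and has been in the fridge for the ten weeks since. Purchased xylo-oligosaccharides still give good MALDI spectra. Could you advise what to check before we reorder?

The desalted portion has most likely lost its activity during storage. Its failure on wheat arabinoxylan shows that the problem is not specific to your rice, and the good oligosaccharide spectra show that the MALDI is working. Desalting removes the stabilising salt or glycerol, and ten weeks in water leaves the enzyme vulnerable to unfolding, adsorption to the tube and microbial growth.

If you have any original stock, test that before reordering. If it is an ammonium sulphate suspension, swirl it well first, because the enzyme settles. Compare the original stock, a freshly desalted portion and the March portion at the same nominal dilution. Use fresh 0.5 to 1% wheat arabinoxylan at the data sheet pH for 10 to 15 minutes at 40 °C. Include a substrate blank, time-zero samples and a xylose standard, which will reveal a failed reducing sugar reagent.

If only the March portion fails, discard it and carry on with your stock, as adding buffer is unlikely to revive it. If the stock works but the freshly desalted portion does not, you are losing enzyme during desalting. Check protein recovery and the collected fractions or membrane cut-off, since some xylanases are only about 20 kDa. If all three fail while xylose responds normally, remake the buffer and substrate, ensuring that the arabinoxylan is fully dissolved, and repeat once.

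Reorder if that repeat also fails or you have no stock left. Should the stock prove inactive while in date and correctly stored, please send us the lot number and your assay results.

For future imaging, keep the enzyme as supplied and desalt only enough for the day. If you need to store it desalted, try single-use aliquots in low-binding tubes at −80 °C, in 10 to 20 mM ammonium acetate, and confirm that one survives thawing. Avoid adding glycerol or BSA, which can interfere with MALDI. Before committing sections, digest a drop of control arabinoxylan and check for the expected oligosaccharide ladder.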